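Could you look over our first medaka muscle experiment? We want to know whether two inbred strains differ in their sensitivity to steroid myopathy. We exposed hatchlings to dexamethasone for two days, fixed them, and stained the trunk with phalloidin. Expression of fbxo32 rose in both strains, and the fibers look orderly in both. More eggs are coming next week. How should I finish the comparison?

Make the hatchlings swim before you fix them. In zebrafish, steroid-treated muscle can look intact despite induced atrophy genes, probably because resting larvae pull too gently to detach weakened fibers. Your strains could be hiding a difference in the same way.

The zebrafish remedy is 1 hour at 39 °C at the end of treatment, with the larvae awake. Evidence for it is limited, and medaka tolerate heat differently, so pilot the temperature and duration. Look for increased swimming, mild detachment in your treated reference strain, and nearly intact vehicle controls. Shorten the exposure if fish die.

Then run both strains with drug or vehicle, heated or unheated, using at least 20 hatchlings per group across three independent experiments. Record deaths, anesthetize only after heating, and fix promptly in 4% paraformaldehyde at 4 °C for at least 18 hours. Count detached fibers blind and compare severity classes by an exact test.

Check that both strains swim comparably, since a quieter strain could seem resistant. Describe any difference as susceptibility to detachment under heat challenge.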